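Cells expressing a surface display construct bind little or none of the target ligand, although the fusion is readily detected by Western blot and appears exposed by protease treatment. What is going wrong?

Most likely the displayed protein is misfolded. A Western shows that it is made and protease treatment suggests that it is accessible, but an unfolded protein passes both tests. Assuming a bacterial host, try inducing at 20 to 25 °C with five to ten times less inducer. Check whether the protein needs disulfides, a cofactor, a partner subunit or glycosylation. Disulfides require an oxidising route through the periplasm, but can themselves stall autotransporter export.

The next possibility is that the binding site is obstructed by the carrier or by lipopolysaccharide, especially if the ligand is large or on beads. Add a flexible linker of 15 to 30 residues, fuse through the other terminus, or use a strain without O antigen.

Third, the protease result may overstate display. Overexpression can make cells leaky, and residual protease can keep working after lysis. Repeat with thorough quenching and probe the same samples for a soluble periplasmic protein such as SurA, since OmpA can survive in leaky E. coli. If the marker falls about as much as the fusion, you haven't shown exposure, so induce more gently and harvest earlier. Check also that the fusion is full length, since clipping can remove the binding domain while leaving the tag.

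Finally, the binding assay may be at fault, because labelling can inactivate a ligand and weak binders let go during washes. Titrate to at least ten times the expected dissociation constant, wash briefly in the cold, and try biotinylated ligand tetramerised on streptavidin for avidity.

The quickest way to separate these is to stain intact cells for a tag on the displayed domain, with a viability dye, while testing the soluble protein against the same ligand batch. If the soluble protein fails, suspect the ligand or the binder itself. If live cells don't stain, suspect export or shielding. If both work, it is folding or orientation, which a conformation-specific antibody can help distinguish.

Should gentler expression and a longer linker both fail, change the carrier, move to yeast for a disulfide-rich eukaryotic protein, or attach separately folded protein to the cells using SpyTag and SpyCatcher.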